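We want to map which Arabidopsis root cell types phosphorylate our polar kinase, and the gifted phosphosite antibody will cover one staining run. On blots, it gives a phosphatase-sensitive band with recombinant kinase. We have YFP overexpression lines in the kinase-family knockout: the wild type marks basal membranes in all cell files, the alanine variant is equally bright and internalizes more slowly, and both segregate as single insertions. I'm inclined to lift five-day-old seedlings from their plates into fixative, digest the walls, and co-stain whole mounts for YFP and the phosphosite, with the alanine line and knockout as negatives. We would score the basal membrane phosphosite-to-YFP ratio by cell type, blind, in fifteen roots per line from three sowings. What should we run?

The slower internalization of the alanine variant suggests that phosphorylation at this site helps remove the kinase from the membrane. If so, the basal membrane may be where the phosphorylated form is hardest to catch. Bright YFP there could represent mostly unphosphorylated protein, and a cell type that phosphorylates and clears it rapidly could score as low as one that barely phosphorylates it. The mutation might slow trafficking for another reason, but we risk spending all the antibody on a blank or misleading map.

Specificity is better covered. The blot does not prove that the antibody works in fixed tissue, but the equally bright alanine line tests dependence on the site, and the knockout reveals unrelated staining. YFP co-staining helps account for abundance and penetration, while blind scoring across three sowings handles ordinary variation. Overexpression limits us to asking which cells can phosphorylate the kinase. None of these controls, however, would make a short-lived phosphorylated pool visible.

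We could try enriching that pool with a phosphatase inhibitor, but this might drive more kinase off the membrane and flatten the differences between cell types. Brefeldin A seems more useful because it should hold internalized, recycling protein in compact bodies within the same cell. We cannot be sure the phosphate will survive there, and trafficking rates will still influence the signal, so untreated roots remain necessary and a negative cell type will be inconclusive.

We should run the three lines with each line's fifteen roots divided, across sowings, between direct fixation and about 30 minutes in 50 µM brefeldin A, confirming by live YFP that the treatment collects the kinase before we use any antibody. We should then score the phosphosite-to-YFP ratio in intracellular compartments as well as at basal membranes, calling a cell type positive only where it exceeds the identically treated alanine line.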